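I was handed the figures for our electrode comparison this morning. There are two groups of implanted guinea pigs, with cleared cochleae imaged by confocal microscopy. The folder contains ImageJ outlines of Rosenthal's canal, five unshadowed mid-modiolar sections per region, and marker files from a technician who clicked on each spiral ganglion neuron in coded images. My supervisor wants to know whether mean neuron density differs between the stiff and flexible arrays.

My first thought is to ask what produced the numbers, since ImageJ counts of these neurons often come from ITCN. That plug-in has a version, reportedly the one on the official website, that is stuck at threshold 0.0 and reports over half as many cells again as a human observer. With such data I would want a recount at 0.1 in the UC Santa Barbara version, or a rough rescaling by 0.63.

Here, though, the technician clicked on every neuron. ImageJ only recorded the marks, so no detection threshold was involved. These are manual counts, made on coded images, and shrinking them would simply introduce an error.

I will use them as they stand. For each outline I will calculate 10,000 × count / area in µm², then average within regions and across regions to get one value per cochlea. I will compare the arrays with the animal as the unit and give the difference with its confidence interval. The legend will say that a blinded observer counted the neurons by hand.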